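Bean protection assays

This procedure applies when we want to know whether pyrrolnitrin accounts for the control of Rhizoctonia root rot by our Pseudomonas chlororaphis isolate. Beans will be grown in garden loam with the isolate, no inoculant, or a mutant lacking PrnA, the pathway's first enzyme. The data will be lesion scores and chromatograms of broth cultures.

1. Record unchanged protection by the prnA mutant as unresolved, because its remaining enzymes might convert an intermediate from the loam. In one GacA-deficient P. protegens strain in pasteurized mix, an early DAPG deletion spares protection while a later one weakens it. This is not established for pyrrolnitrin, so test it.
2. Delete prnD in frame in the same parent, because it performs the final reaction.
3. Compare all three strains in the loam, since broth cannot show what is available there.
4. Feed each a non-inhibitory dose of the intermediate aminopyrrolnitrin in culture, with solvent and intermediate-only controls. Measure inhibition and pyrrolnitrin, because a mutant that resumes production cannot exclude it.
5. Suspect an outside precursor if only the prnD deletion weakens protection and only the prnA deletion is rescued. Complement prnD, compare colonization and assay the loam for both compounds, since a second mutation or poor establishment could also reduce protection.
6. Conclude that internal synthesis is likely if both deletions weaken protection, and that the isolate's own pyrrolnitrin is probably dispensable if neither does.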